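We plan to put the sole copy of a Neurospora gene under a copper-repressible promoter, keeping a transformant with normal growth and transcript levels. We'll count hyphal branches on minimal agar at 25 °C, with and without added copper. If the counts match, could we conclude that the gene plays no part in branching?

Both sides of your comparison are engineered, and a control that already carries the defect makes a real effect disappear. In RNA interference screens, a control RNA can itself dim the reporter, possibly by silencing a host gene, so equally dimming candidates seem harmless.

Your promoter swap might likewise have altered branching so far that copper adds nothing. You would then dismiss a gene that matters.

Such strains can be partial mutants without repressor, even with normal growth and transcript. For yours that is only a suspicion, so count branches alongside the wild-type parent and an add-back carrying the gene under its native promoter, all with and without copper. If untreated branching is abnormal and the add-back corrects it, the gene affects branching even though copper changes nothing.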